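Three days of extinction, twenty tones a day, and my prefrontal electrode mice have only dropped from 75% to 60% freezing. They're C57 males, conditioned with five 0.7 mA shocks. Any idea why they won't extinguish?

My best bet is overtraining, since five 0.7 mA shocks is strong for C57s, which often extinguish slowly. Next time, try three at 0.4 to 0.5 mA.

Context fear could also be adding to it. If pre-tone freezing exceeds about 20%, change the floor, walls and odor. Otherwise, plot freezing in four-tone blocks. Flat sessions fit overtraining, while a daily drop that rebounds overnight suggests poor extinction retention, so check for electrode damage to infralimbic cortex.

With heavy or wireless headstages, check for mice propping them on the floor or wall, since resting then looks like freezing and could mask extinction. If reducing the load doesn't stop it, score a separate cohort without headstages.

Give these mice another three or four days, with thirty 30-second tones daily. In the next cohort, habituate to the tether and include a few unimplanted littermates. If only those extinguish, suspect the implant and go lighter or unilateral.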